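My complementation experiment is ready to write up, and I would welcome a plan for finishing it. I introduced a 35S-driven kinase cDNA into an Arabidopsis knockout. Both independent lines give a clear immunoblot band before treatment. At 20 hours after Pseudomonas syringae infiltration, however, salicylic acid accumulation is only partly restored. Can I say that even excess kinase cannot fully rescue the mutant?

First establish whether the kinase was in excess at 20 hours. In infiltrated leaves, 35S output can decrease, stay level or increase within a day. Wild type may also induce its own gene enough to cancel a transcript advantage. Your pretreatment blot could therefore err either way.

Repeat with wild type, the knockout and both lines, including untreated plants and 20-hour mocks. Divide each infiltrated sample between salicylic acid, RNA and protein measurements. Use assays that recognise both native and transgenic products, with references validated under infection.

Calculate each line's infected level over its mock level to see how much expression is retained. Most importantly, calculate its infected level over the infected wild-type level. Only a protein ratio reliably above one justifies the word "excess". Below one, insufficient kinase could explain partial rescue, although reduced amounts sometimes complement perfectly well.

Don't presume a decline. Evidence for one is limited, and findings conflict between laboratories for reasons still unknown, so your own blot must settle it.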